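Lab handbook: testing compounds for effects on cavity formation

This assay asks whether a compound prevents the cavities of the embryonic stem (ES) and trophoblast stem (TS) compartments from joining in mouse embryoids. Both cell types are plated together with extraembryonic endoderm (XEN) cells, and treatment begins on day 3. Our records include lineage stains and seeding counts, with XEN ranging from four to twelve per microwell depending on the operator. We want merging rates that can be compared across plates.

1. Standardise XEN before comparing compounds. It binds ES more tightly than TS can, so about ten cells may wall off the ES, whereas about five let TS join. Separated compartments cannot merge cavities, making a generously seeded plate resemble a drug effect.

2. Fix ES at six and TS at fourteen, and trial four, five, eight and twelve XEN. Experience elsewhere is mixed and the limit is poorly defined, so it needs local confirmation.

3. Stain each lineage on day 1. Accept incomplete caps on ES, which spread later. Treat closed shells as a warning, because cells rearrange little after 24 hours.

4. Use a dose giving ES–TS contact within a common XEN coat on day 3. Coat continuity alone also passes wrongly assembled structures.

5. Select correct structures before treatment and randomise them between compound and vehicle, since chance loading produces failures at any dose. Report merging among these only.

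6. Recheck the dose after changing ES number, cell size or lines, because the surface available and the binding order may shift.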